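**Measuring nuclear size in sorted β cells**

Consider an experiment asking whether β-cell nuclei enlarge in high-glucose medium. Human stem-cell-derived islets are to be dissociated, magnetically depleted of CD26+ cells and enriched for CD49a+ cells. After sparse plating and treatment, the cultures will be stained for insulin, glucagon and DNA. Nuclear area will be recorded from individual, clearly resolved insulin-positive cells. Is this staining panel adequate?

The panel is adequate. This sort can carry δ cells along with β cells, as established for one embryonic line and protocol. Because the outcome differs among laboratories, anyone assigning a bulk measurement to β cells should first check their fraction with insulin and somatostatin. Here, however, each measurement comes from a resolved cell that contains insulin. The δ cells are insulin-negative and never enter the data, however many reach the dish. Keep the planned stain and compare nuclear areas without a δ correction.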